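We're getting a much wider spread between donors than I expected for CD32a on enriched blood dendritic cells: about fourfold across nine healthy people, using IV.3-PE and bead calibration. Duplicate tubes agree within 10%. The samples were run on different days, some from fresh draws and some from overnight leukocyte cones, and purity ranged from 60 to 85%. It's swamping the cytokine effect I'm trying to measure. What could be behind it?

I'd suspect sample handling and cell composition before true donor differences. Your duplicates show that the staining is precise, but they share the same preparation and day, so they can't reveal either problem.

- Fresh blood and overnight cones are my first suspect, because storage and processing can activate dendritic cells and change surface CD32a. Use one source, with a fixed time to staining.
- The mix of cells in your gate may vary. Monocytes are rich in CD32a, cDC2s express much more than cDC1s or pDCs, and 60 to 85% purity leaves plenty of room for shifts. Gate live, lineage-negative, HLA-DR positive singlets, exclude monocytes with CD14 and CD16, and report CD1c, CD141 and CD123 subsets separately. Add CD41, since adherent platelets bring their own CD32a.
- Staining may differ between days. Beads correct for the instrument, but not for antibody lot, cell number or incomplete saturation. Use one lot at a saturating concentration and stain an aliquot of the same frozen PBMCs in every run.
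- Saturating IV.3 can also bind CD32b, which cDC2s carry and cytokines can shift. Pre-block each tube with unlabelled aglycosylated anti-CD32b (2B6, 10 µg/mL, 15 minutes on ice) and stain without washing. The cross-reaction varies between labs, so compare with unblocked cells to see how much it adds.
- Some variation will be real, including possible effects of FCGR2A genotype, but I'd pursue that only if the spread survives these fixes.

The quickest check is to plot your nine values against source, purity and run date, and regate by subset if your panel allows. Clustering by source points to handling, while a trend with purity points to contaminating cells. If those are tangled together, split one fresh draw and process half immediately and half the next morning. Then stain three or four fresh donors on one day to see how much spread remains.

You may not need to remove the spread to see your cytokine effect. Run treated and untreated cells from each donor side by side, and analyse the log values with a paired test, reporting fold change per donor. Use a time-matched medium control as the baseline, because culture alone can shift CD32a. If your existing data are paired, try that analysis before collecting more.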